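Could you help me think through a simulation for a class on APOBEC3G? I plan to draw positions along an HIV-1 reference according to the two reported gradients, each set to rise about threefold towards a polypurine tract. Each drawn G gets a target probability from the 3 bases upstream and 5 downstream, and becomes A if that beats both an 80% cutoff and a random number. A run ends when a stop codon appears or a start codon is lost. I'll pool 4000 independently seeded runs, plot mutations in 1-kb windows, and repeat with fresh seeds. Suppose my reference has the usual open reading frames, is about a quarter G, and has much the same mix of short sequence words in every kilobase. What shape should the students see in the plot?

Let's start with what could run out. We have roughly 9.7 kb and 2,400 Gs, of which perhaps a few hundred pass the cutoff. If about one accepted hit in ten creates a stop, mostly at tryptophan codons, a run ends after roughly ten mutations. That is far too few to exhaust the targets and flatten the peaks.

Could stopping bend the shape? It ends mutation everywhere at once, so provided we record the final hit, it changes the total while preserving each position's relative rate.

Could favourable contexts cluster? They would need to vary two- or threefold between windows to rival our gradients. With similar sequence words in every kilobase, we might expect differences of roughly 10–20%. Meanwhile, 4000 runs give us about 4,000 mutations per window, so sampling noise is only around 2%.

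The students should therefore see the two ramps we built in: a rise towards the central polypurine tract near 4.8 kb, a drop, and a second rise towards the 3′ tract near 9 kb. Window averaging will soften each to roughly two- to 2.5-fold, and any short final window needs scaling for its length. Fresh seeds will reproduce this sawtooth, including its small sequence-dependent bumps.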